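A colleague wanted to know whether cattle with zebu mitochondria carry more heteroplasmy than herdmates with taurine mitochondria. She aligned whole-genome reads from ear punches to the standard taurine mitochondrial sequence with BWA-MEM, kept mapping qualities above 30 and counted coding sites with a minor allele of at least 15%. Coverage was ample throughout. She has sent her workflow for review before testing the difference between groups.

Remap the zebu-lineage animals to a complete zebu mitochondrial reference before testing or excluding anything. A reference from another deep lineage can substantially inflate mixed calls despite your coverage and filters, so expect this workflow to score zebu higher even if the biology is identical. The size of the effect depends on the pipeline, so run both groups against both references separately with unchanged settings. If each scores higher on the other's reference, you have evidence of bias. Base the biological comparison on each animal's count against its own lineage's reference.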